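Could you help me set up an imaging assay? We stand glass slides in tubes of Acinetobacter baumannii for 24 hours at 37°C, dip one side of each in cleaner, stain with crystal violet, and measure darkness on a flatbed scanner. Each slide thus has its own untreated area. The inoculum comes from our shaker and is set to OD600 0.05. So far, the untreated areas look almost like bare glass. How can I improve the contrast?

Start by getting more biomass onto the slides. A scanner depends on bound dye just as a plate reader does, and pairing areas cannot help much when neither holds any film. Your best first move is to take the starter off the shaker. Static A. baumannii starters yield much heavier day-old biofilm on glass, even at matched OD, because dilution sets turbidity without resetting the cells' condition.

1. Put a fresh colony in low-salt LB and leave it undisturbed for about 24 hours at 37°C. Use the same vessel and volume every time.
2. Mix at harvest, dilute directly to OD600 0.05 in fresh broth, and set up the slides as before.
3. On the first run, include shaken starters of equal age, with at least three independent cultures per condition.
4. Scan at fixed settings alongside stained slides from sterile broth, and check that dark areas do not saturate the image.

The size of the improvement in your setup needs this check. If the contrast is adequate, use static starters for every cleaner and say so in your methods.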